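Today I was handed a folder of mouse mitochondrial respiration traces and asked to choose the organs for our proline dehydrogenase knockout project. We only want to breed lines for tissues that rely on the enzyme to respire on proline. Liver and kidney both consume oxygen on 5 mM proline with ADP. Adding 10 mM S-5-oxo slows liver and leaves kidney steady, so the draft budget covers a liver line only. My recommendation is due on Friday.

I can't drop kidney on this basis. S-5-oxo is expected to inhibit liver respiration and miss kidney respiration under these conditions, even with the enzyme working in both. I need tetrahydro-2-furoic acid (THFA), which inhibits in either organ. I'll request runs with vehicle and 2, 5 and 10 mM THFA, keeping ADP at 2 mM and proline, the sole substrate, at 5 mM. If kidney slows progressively, and an assay on permeabilized mitochondria confirms enzyme inhibition, the kidney line goes into the budget. Until then, I'll mark that decision as pending.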